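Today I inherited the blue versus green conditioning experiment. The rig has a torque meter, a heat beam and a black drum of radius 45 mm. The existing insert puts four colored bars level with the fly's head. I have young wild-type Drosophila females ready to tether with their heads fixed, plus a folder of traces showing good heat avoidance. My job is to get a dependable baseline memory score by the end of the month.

I am tempted to reuse the insert, but those traces only tell me that flies escape heat. Against black, they can do that, and tell the bars apart, while remembering essentially nothing about eye-level patterns. I need the centers about 20° above the eye's equator.

I'll make four alternating bars, 40° wide, 20° high and 90° apart. Their lower edges go at 45 × tan(10°) = 7.9 mm above the eye, and their upper edges at 45 × tan(30°) = 26.0 mm.

Could I just glue the heads pointing down? That would help in front but barely shift the side images. Accidental upward pitch would eat into my 20°, so I'll level each head under the scaled eyepiece with the clamp in its rig orientation.

The angle has support from only one strain and setup, so I'll try separate flies from −20° to +30° in 10° steps. I'll choose by heat-off (safe time − punished time)/total time, compare with Kruskal-Wallis, and take my baseline from fresh flies at the chosen height.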